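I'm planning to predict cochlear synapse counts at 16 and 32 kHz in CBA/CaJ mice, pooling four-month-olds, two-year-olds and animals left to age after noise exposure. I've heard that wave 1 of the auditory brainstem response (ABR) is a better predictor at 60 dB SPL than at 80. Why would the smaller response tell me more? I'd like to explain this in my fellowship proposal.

Expect that advantage, but present its cause as open. Losing fibers may degrade responses to weak sounds more than to loud ones. Alternatively, responses nearer threshold may better track the age-related hearing loss that accompanies synapse loss. The advantage survives adjustment for otoacoustic emissions, which weakens this second account without excluding it.

Compare cross-validated errors against histology at 60, 70 and 80 dB, then repeat with age and ABR threshold as covariates. Use 60 dB for prediction, and claim synapse information beyond those factors only if it wins both times.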